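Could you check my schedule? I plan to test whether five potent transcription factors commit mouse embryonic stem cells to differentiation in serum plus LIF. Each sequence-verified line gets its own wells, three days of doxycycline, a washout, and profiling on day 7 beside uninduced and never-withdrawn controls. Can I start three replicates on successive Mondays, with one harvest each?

Leaky expression is the usual worry, but your uninduced wells will show any differentiation that happens without doxycycline.

A single distant endpoint also brings to mind effects that fade before anyone looks. That misleads when the aim is to detect an early response. In pooled discovery screens, potent factors act within 12–24 hours, and their cells then lose ground through slow division and death, which is why those screens need a 24-hour harvest.

You, however, are testing whether the change outlasts the inducer, with each factor cultured separately. No line can be crowded out by another, and the wait after washout is the test itself. Three days of induction usually suffices to commit cells with potent factors. Keep your three Mondays, withdraw doxycycline on day 3, and compare pluripotency and lineage markers with both controls on day 7.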